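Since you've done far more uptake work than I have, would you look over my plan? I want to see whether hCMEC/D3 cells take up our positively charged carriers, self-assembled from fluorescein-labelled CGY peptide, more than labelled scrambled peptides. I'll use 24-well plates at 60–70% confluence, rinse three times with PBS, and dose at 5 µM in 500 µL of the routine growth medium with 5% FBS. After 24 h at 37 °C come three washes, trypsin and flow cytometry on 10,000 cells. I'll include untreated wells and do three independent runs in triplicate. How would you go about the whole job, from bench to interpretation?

I'd run it as planned, and a real preference for CGY should show as higher fluorescence than with the scrambles. I do wonder about serum coating cationic carriers, since 5% FBS gives roughly 2 mg/mL protein. But the scrambles have the same composition and charge and meet the same serum. It may lower uptake overall, and any difference in coating is part of how these materials behave in growth medium, so I'd keep it.

At the bench, I'd prepare all peptides identically, confirm comparable fluorescence per mole, and dose 2.5 nmol per well. Your washes and trypsin should remove most surface peptide. Then keep the cells cold and dark, and collect 10,000 live singlets at fixed settings.

For analysis, subtract the untreated median, average the triplicates, and compare CGY-to-scramble ratios across runs, with n = 3. I'd use median intensity because percent positive may saturate by 24 h. A ratio consistently above one supports greater uptake of CGY carriers, while a ratio near one means no detectable preference at that time.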